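Seeing a big response to the drug MK-8722, you might credit it all to direct binding of its target, the energy sensor AMPK. Yet high doses also impair mitochondria, and the resulting energy shortage trips that same sensor. Harm to a cell's basic workings can push a readout just where you hoped it would go.

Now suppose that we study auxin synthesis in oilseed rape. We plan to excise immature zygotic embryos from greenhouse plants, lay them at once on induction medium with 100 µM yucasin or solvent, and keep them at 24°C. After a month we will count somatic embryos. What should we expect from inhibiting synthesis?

Again, general harm and specific action predict the same outcome, so one can inflate the other. Yucasin corresponds to the activator, explant health to mitochondrial health, and missing embryos to the exaggerated signal. We could greatly overrate the need for synthesis.

With AMPK you lower the dose. Here, look at timing. Freshly dissected Arabidopsis embryos can all die on yucasin, yet survive if first cultured for one day without it. That observation is sparse and unexplained, so for rape it is only a suspicion. Pilot immediate exposure against a one-day delay, each with identically handled solvent controls. If rape shares the weakness, delayed explants should survive better. Adopt a schedule that keeps them growing, and confirm survival before interpreting any zero.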